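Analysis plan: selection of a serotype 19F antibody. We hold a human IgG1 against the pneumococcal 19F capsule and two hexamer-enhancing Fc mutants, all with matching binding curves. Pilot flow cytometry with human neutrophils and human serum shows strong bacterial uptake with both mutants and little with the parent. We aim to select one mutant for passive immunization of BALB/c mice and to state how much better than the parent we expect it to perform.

Selection will rest on uptake in 2.5% BALB/c serum, which should suffice with human neutrophils. The pilot alone could exaggerate the mutants' advantage, because a parent that is nearly inactive with human complement can work with mouse complement and protect mice.

Antibodies will be titrated twofold from 8 µg/mL in mouse serum and, in parallel, 2.5% IgG/IgM-depleted human serum. Each serum will have no-antibody and irrelevant IgG1 controls, plus every candidate in heated serum (56°C, 30 minutes) to establish complement dependence.

Using raw mean neutrophil fluorescence within each serum, we will calculate:

Advantage = parent concentration ÷ mutant concentration at equal uptake.

If the parent never reaches that uptake, we will report a lower bound. We will favor a mutant active in both sera and plan for a smaller animal effect if its mouse advantage is smaller.

Because support for this prediction is limited, mice will receive the parent at both the mutant's dose and triple that dose. Bacteremia and survival will be analyzed by sex.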